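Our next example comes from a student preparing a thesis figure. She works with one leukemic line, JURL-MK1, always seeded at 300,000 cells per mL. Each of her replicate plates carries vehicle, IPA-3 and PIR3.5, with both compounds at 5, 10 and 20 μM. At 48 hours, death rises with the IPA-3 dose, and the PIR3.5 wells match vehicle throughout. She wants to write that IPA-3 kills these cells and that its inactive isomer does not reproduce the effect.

Can she write that? Recall when this comparison goes wrong. In certain lines, HL-60 being the familiar case, PIR3.5 has a toxicity of its own that can greatly exceed that of IPA-3. Anyone who borrows a validation from another line may then be using a badly inflated background. Trouble also arises when people compare lines or densities, because the amount of IPA-3 inside the cells can differ.

Now look at her plates. The isomer matched vehicle in the very line she studies, at her doses, her density and her endpoint. That is the check the control needs, and it passed. She is also making no comparison across lines or seeding conditions, so an uptake measurement would not change her statement.

She should go ahead in the ordinary way, plotting all three treatments with their replicate variation and comparing the isomers at each dose. Her sentence stands, and she may add that the result argues against shared redox toxicity. Claiming that PAK inhibition causes the death would be a further step, requiring an independent perturbation.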